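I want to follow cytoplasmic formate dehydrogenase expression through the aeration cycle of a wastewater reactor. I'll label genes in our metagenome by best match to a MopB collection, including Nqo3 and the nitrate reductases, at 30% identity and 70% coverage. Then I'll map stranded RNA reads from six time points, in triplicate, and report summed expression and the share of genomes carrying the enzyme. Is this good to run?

Everything downstream inherits the gene labels, and those come from an aggregate measure of likeness. Such measures give an indispensable residue little more weight than any other. A relative that does a different job without that residue can slip into the list, bringing its own expression pattern with it.

In an aerated reactor, the relative to consider is Nqo3/NuoG. It resembles NAD-dependent formate dehydrogenase in both fold and iron-sulfur domains, but belongs to respiratory complex I. Mislabelled copies would raise both your carrier count and your transcript total. If their expression follows the oxygen supply, you could read a respiratory response as a formate response, and all three replicates would agree.

Best-match assignment at those cutoffs lets NuoG through even though your collection contains Nqo3. Add a ligand check for every hit before you sum anything.

Translate each complete gene, preserving any selenocysteine, and align it with characterized formate dehydrogenases and Nqo3 proteins. Let an enzyme of known structure show you which column ligates the catalytic metal. Only sequences with cysteine or selenocysteine there belong in your enzyme set. Remove well-aligned sequences that lack it, and put fragments and uncertain alignments in an unresolved set. Cross-check with a tree and the flanking genes, which should link NuoG sequences to complex I. Then record the fraction removed, and calculate expression and genome prevalence with and without the unresolved set.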